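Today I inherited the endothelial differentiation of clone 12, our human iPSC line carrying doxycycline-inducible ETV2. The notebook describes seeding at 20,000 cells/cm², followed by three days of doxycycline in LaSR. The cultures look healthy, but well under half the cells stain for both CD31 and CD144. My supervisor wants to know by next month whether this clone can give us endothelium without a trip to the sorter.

I cannot judge the clone until I have tested the medium. LaSR can hold purity to about a third, whereas insulin-free DMEM/F12 can push it above ninety percent. Insulin itself accounts for some of that gap. My plan is to plate 200,000 cells/cm² for near confluence overnight, then feed only plain DMEM/F12 and 1 µg/mL doxycycline for three days. I will tolerate the losses and regrow the survivors later. Not every lab sees this advantage, so equally dense LaSR wells will go through the same flow run.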